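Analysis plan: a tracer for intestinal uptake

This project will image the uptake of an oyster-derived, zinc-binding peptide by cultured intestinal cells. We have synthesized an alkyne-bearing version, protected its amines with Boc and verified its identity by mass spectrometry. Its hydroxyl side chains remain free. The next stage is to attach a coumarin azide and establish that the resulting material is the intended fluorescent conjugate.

Standard practice would be to treat the protected peptide with catalytic copper and ascorbate alone, but that can leave a metal binder entirely unlabeled. Its hydroxyl and amide groups may still sequester copper after the amines are blocked. Given the known zinc affinity, we will supply a copper ligand from the beginning.

The reaction will contain about 8 mM peptide and two equivalents of azide in DMF under argon. Our trial loadings are 0.2 equivalent of copper(I) iodide premixed with 0.2 equivalent of 2,2′-bipyridine, and 0.4 equivalent of sodium ascorbate. We will assess conversion after two hours at ambient temperature and raise it to 60°C if needed.

Acceptance requires alkyne depletion, singly and doubly charged ions consistent with the summed reactant masses, and coumarin absorbance in the same LC-MS peak. Accepted material will undergo C18 purification, two hours of room-temperature deprotection in 1:3 concentrated hydrochloric acid and isopropanol, and repurification.

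Because published experience is slight and conflicting, a small parallel reaction lacking bipyridine will test whether our peptide needs it.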